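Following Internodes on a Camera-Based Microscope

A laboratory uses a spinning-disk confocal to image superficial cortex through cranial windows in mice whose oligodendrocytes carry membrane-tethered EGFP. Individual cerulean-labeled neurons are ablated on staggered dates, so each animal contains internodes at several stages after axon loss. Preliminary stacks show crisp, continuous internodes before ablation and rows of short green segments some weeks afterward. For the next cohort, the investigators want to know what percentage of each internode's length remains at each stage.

Acquire this series with two-photon excitation, beginning at baseline. A sheath without its axon can persist as bright pieces linked by thin, faint membrane. Confocal detection can miss those links, so adding up the visible segments probably understates length by however much membrane went undetected. Crisp healthy internodes and baseline normalization offer no protection, because only affected sheaths develop the dim stretches.

1. Excite at 950 nm to avoid the cerulean, or at 920 nm when that label is absent. A 20×, 1.0 NA water objective and 1.5 µm z-steps are suitable.
2. Run a pilot on internodes whose axons are already gone. Adjust power, averaging, and threshold until faint links stand above background.
3. Select internodes roughly parallel to the pia, save their baseline traces, and align later stacks using nearby structures.
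4. Trace on projections of about eight slices. At every apparent break, raise the contrast and examine single slices.
5. Treat bright pieces and their links as one sheath. Deduct only shortened ends and, by working convention, signal-free gaps longer than about 1.5 µm.
6. Calculate percent remaining as 100 × current length / baseline length.
7. If spectral confocal reflectance is available, assess compaction separately. Merge reflections at 448, 488, 552, and 638 nm, and divide reflective length by EGFP length. Reflectance can fade within a day while membrane survives.

The evidence for the confocal bias is qualitative and comes from different microscopes, so its size is unknown. To estimate it locally, image degenerating and healthy internodes in both modes in one session, and look for a confocal shortfall restricted to the degenerating ones. Two-photon imaging may itself miss some membrane. If the spinning disk is the only option, report likely lower bounds, which can still establish that sheaths outlive their axons.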